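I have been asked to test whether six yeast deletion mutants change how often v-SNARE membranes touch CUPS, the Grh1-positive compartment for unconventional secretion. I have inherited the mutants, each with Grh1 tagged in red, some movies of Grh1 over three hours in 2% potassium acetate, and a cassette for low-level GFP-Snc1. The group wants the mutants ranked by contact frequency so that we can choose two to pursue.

My ranking needs a measurable wild-type baseline, and this cassette is unlikely to give one. Low-level Snc1 turns diffuse in almost every acetate-starved cell, so all my strains would score near zero whatever their membranes were doing. That would not even show that Snc1 is inactive, since either paralog supports CUPS formation.

I need Snc2, which stays bright. I will integrate a single N-terminal GFP at SNC2, driven by the SED5 promoter. To check that its large puncta are trans-Golgi network, I will make companion strains with Drs2-3xmCherry. A peripheral marker might fall off during starvation, but Drs2 is an integral membrane protein.

For each genotype, I will first count cells with foci in each color, so that a missing compartment cannot pass for a contact defect. Then I will score contacts in whole-cell stacks taken roughly ten seconds apart. Contacts are fleeting, and I expect them in only a tenth or so of cells, so I need many fields. These expectations come from one background, so I will try both paralogs in our parent strain first.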